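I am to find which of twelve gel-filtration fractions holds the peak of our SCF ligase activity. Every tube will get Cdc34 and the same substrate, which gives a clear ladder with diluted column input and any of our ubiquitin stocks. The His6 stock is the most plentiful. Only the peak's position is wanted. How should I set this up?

Using the plentiful stock means trusting a tagged protein, and tags can impair one combination while sparing another. The same tag can inactivate one secreted fungal protein and leave its relative working, for unknown reasons. Likewise, His6-ubiquitin can hold back one substrate selectively and scramble a ranking.

To mislead me, though, it would have to penalise tubes unequally or erase the signal. I have one substrate throughout, and its ladder is visible with this stock. The tag may slow every reaction, but the richest fraction will still lead.

I'll use His6-ubiquitin, add equal volumes of each fraction, stop early enough to avoid exhausting the substrate, and pick the fraction with the greatest conversion.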